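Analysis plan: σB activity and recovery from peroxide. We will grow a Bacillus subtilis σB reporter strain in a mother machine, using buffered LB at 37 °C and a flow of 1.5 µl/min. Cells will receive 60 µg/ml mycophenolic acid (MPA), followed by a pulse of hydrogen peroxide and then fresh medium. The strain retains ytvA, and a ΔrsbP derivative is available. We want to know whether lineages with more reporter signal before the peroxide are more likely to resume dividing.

The decisive choice is how long priming lasts. MPA at this dose takes about 190 minutes to give half-maximal signal, and its response is sustained. A one-hour schedule borrowed from 40 µM CCCP, which is half-maximal in about 20 minutes and transient, would rank cells that had scarcely responded. Even three hours reaches only about halfway.

1. We will time dye from pump to channels and subtract this delay from every intended arrival time.
2. After loading stationary-phase cells, we will allow 10–12 hours for uniform exponential growth and record baselines.
3. A pilot with MPA alone will be imaged every 10 minutes for at least ten hours. We will calculate (mean signal − baseline)/(maximum − baseline) and find when it stays above about 0.9.
4. Peroxide will arrive on that plateau. We provisionally choose 480 minutes after MPA arrives. This is extrapolated from the half-maximal time in one setup, so the pilot takes precedence, and we will err late. If the delay is 45 minutes, the pumps switch at −45 and +435 minutes.
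5. Each lineage's score will be its average over the five frames from +430 to +470 minutes, minus its baseline. We will confirm that the mean trace is flat across these frames.
6. DMSO and ΔrsbP controls will test specificity. An imaging-only control will reveal any activation by blue light through YtvA.
7. Because dying cells and crowded channels create false peaks, we will compare averages with and without them. Exclusions will rest solely on frames before the peroxide.
8. We will model resumed division against the score by logistic regression, also including pre-challenge elongation, since hours of nucleotide depletion may affect survival independently of σB.

Any change of dose or device will require a new pilot.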